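A measurement that reaches its maximum early can stay there while the process behind it changes greatly.

Mice immunised with a protein densely studded with a small chemical group produce responding B cells dominated by those recognising that group. Deleting a gene that restrains dominance seems harmless, because dominance can hardly grow. Sparser studding exposes the effect.

Platelets whose myosin motor is mildly inhibited pull much less hard, yet spread into normal shapes, probably because shape requires little motor activity. In both cases, the readout has stopped following the biology.

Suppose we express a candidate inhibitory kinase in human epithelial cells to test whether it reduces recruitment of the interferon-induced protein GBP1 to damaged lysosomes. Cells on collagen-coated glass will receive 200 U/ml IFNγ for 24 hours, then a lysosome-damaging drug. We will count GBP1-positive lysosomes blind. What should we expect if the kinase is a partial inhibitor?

This design pairs a strong stimulus with an easily satisfied score, and either can conceal a partial loss. The cytokine resembles the dense studding, since it may supply more GBP1 than the kinase can handle. The positive call resembles platelet shape, since a thin coat still qualifies. Expect similar counts, and a risk of dismissing a working kinase.

For GBP1 this is only a suspicion. With related GTPases in mouse fibroblasts, however, 200 U/ml can hide inhibition that is clear near 0.3 U/ml, probably through target excess. Before accepting a negative:

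1. Measure GBP1 abundance and loading in control cells at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml.
2. Choose doses where loading is still rising, including the lowest reliable one, and retain 200.
3. Compare active kinase, inactive mutant and empty vector at each.
4. Select lysosomes by an independent damage marker, and measure background-subtracted GBP1 intensity on each.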